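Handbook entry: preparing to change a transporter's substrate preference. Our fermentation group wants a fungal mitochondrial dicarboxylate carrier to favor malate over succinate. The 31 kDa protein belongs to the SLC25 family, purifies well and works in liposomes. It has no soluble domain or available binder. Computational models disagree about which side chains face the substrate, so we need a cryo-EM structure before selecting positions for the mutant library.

1. Try an epitope transplant before BRIL. Fusion junctions can wobble enough to hide the very side chains that the library depends on.
2. Compare the carrier's loop between helices 4 and 5 with that of uncoupling protein 1, which has a published nanobody. Require similar length, low conservation and mutational tolerance, since this loop will be lost. Otherwise, fall back on BRIL.
3. Overlay the structures and import the complete epitope, around 20 residues, plus neighboring residues that support it or contact the nanobody. Join at coinciding backbones, in register and linker-free, because rigidity matters most.
4. Rebuild the nanobody's Fab-binding framework surface after TC-Nb4, leaving antigen contacts intact. This lets NabFab supply alignment mass.
5. Combine chimera, nanobody, NabFab and the elbow-locking anti-Fab nanobody. Check coelution to exclude incomplete assembly.
6. Measure expression and uptake of both substrates against wild type, as only one carrier has validated this route.
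7. Choose library positions only from resolved native side chains, however sharp the Fab looks. Make the library in the wild-type gene, because the graft is only an imaging aid.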